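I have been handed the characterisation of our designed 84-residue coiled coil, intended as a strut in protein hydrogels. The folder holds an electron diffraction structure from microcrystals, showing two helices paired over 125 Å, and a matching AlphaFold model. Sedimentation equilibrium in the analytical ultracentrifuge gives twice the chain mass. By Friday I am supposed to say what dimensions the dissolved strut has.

Which of these actually measures a dimension in solution? None does. Sedimentation equilibrium reports mass regardless of shape, so I would get the same answer if each chain doubled back and the pair made a stubby four-helix bundle. Electron diffraction still describes a lattice. Nor can AlphaFold settle it, because competing helix arrangements are close in energy and it may favour the one that crystallises.

I need small-angle X-ray scattering with in-line size exclusion (SEC-SAXS), at a loading where the dimer dominates. The distance distribution, P(r), will give me the maximum dimension. Then I will plot ln[qI(q)] against q² and take the cross-sectional radius as Rc = √(−2 × slope), using the straight stretch with qRc under 1.3.

A true strut should be near 125 Å long, with Rc around 8–9 Å. If I find half that length and 10–14 Å, I will build paired hairpins and fit both models to the entire curve, since those radii are only empirical guides. Friday's report will list the solution dimensions as unmeasured.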